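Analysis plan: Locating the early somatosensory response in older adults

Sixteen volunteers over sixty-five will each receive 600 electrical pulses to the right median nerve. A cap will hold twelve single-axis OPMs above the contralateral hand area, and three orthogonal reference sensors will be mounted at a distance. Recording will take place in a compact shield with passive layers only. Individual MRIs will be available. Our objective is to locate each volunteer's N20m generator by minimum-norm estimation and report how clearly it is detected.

Our provisional pipeline will include first-order homogeneous field correction (HFC). Brain fields are partly uniform across so small an array, and we anticipate losing roughly half the sensor amplitude. That loss will not count against HFC, because interference surviving reference regression may be reduced much more, and leaving it in can misplace the source. Since supporting evidence is narrow, we will test the choice on our own system.

**Preparation.** We will notch mains frequencies, band-pass at 3–150 Hz and exclude bad channels before HFC can redistribute their noise. The references will then be regressed from every scalp channel.

**Correction.** The unit orientations of the n retained sensors will form an n × 3 matrix N. Data will be multiplied by M = I − N pinv(N), and the lead field L will become ML. We will not use second order, which removes eight dimensions rather than three. Epoching and covariance estimation will follow, with whitening and inversion at rank n − 3.

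**Selection.** A parallel pipeline will omit HFC but share all channels and trials. Using odd-numbered trials, we will calculate sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation. The peak window will span 3 ms at the N20m, and the baseline will run from −200 to −100 ms. HFC will be retained if SNR improves across volunteers and maxima remain near the central sulcus. Final locations and SNR will come from even-numbered trials.

**Safeguards.** HFC could be harmful if residual interference is slight or nearly parallel sensors capture only one field lobe. We will therefore compare ‖Ml‖/‖l‖, where l is the hand area's lead field, with the retained fraction of baseline noise. We will also map lead-field norms and flag maxima in insensitive regions, particularly at the array's edge, where tiny variance can make negligible activity look convincing. Any later beamformer analysis will require its own comparison.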